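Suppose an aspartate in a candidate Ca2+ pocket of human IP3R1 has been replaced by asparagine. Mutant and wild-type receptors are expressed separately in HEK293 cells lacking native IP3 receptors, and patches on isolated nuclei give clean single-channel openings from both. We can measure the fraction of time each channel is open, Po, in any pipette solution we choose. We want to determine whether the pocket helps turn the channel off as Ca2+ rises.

Each Po value results from Ca2+ activation competing with Ca2+ inhibition, at a sensitivity set partly by free ATP. Approximate ATP's fractional effect as f = [ATP]/([ATP] + 150 µM). Without Mg2+, 5 mM gives f ≈ 0.97, whereas 100 µM gives f = 0.4.

The tempting high concentration thus tests only the saturated receptor, in which a mutant's inhibition defect can vanish. Changing IP3 does not restore it. This premise is empirical and rests on one site, so test both ATP levels.

It follows that the primary comparison should use 100 µM Na-ATP, with 1 µM IP3 and no Mg2+, and the secondary one 5 mM ATP.

Because lower ATP shifts the curve rightward, sample 0.05, 0.2, 1, 10, 30, 100 and 300 µM Ca2+, or beyond, replicating most where wild type falls. Because ATP binds Ca2+, use a chelator and verify free Ca2+ in both series.

Finally, because two processes shape the curve, fit each limb separately to Po = A2 + (A1 − A2)/(1 + ([Ca2+]/K)^p), with limits A1 and A2, half-point K and steepness p. Unchanged activation with higher Po on the descent implicates the pocket in inhibition.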